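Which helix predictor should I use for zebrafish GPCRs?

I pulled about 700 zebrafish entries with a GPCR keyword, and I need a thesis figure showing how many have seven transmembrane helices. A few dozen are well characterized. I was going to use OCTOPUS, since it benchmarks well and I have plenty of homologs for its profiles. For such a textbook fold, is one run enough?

Your sequences are relatives, so one blind spot can repeat hundreds of times. A tool that is usually right can miscount half a family, despite profiles or a famous fold.

Remove signal peptides, run several different algorithms, and score each on your characterized receptors, subfamily by subfamily. Don't borrow a ranking: results are mixed between labs, and even HMMTOP and TMHMM can swap places for unknown reasons.

For the figure, prefer curated counts, noting that many are themselves predictions. Fill gaps with an accuracy-weighted consensus constrained by close homologs' experimental topology.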